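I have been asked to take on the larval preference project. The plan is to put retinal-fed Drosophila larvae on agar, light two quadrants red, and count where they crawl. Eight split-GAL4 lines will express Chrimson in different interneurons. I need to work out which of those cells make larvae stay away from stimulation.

Most people would start by testing each line against an even split, and that was my first thought too. But it assumes that larvae with no targeted neurons would be indifferent. In walking adult females, empty split-GAL4 controls with Chrimson are attracted to red light, although empty conventional GAL4 controls are not. I cannot assume that larvae do the same, but it gives me good reason to measure their baseline with the right stock.

So I need a ninth cross, empty split-GAL4 to the same Chrimson stock. Those larvae will get the same food and illumination, and their plates will alternate with the others on one rig. For each plate I will calculate (larvae in light − larvae in dark) / total, then subtract the control mean from each line's mean.

A control at zero would leave my original answer about unchanged. A positive one would make a line at zero interesting, though it might only lack the control's bias, so hits and controls will also need runs with and without retinal. I will set up all nine crosses together.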